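Glance at an averaged questionnaire, and you might decide that a rubber hand's sidedness hardly matters. Brush it alongside someone's visible hand, and both can feel touched and owned. A wrong-sided one weakens ownership while, on limited evidence, sparing the doubled touch. Averaging those ratings muffles the change.

Now consider fly follicle cells. An enzyme rhythmically moves into a contracting patch, yet its average over the cell's base stays flat, because the surroundings lose what the patch gains. In both cases, one number covers parts that behave differently.

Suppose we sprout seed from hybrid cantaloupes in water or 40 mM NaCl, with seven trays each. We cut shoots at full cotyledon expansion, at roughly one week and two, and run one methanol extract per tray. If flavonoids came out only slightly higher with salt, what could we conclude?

Look at what went into that extract. One pick might respond, like ownership, while the other sits still, like touch, or falls, like the patch's surroundings. Calling these sprouts insensitive could miss a large response. And unlike questionnaire items, our picks can change their weighting, since salt can swell the late one. We would know only that the mixture changed little.

Melon sprouts reaching one stage a week apart can differ more than salt treatments do, and react differently to salt. So extract each tray's cohorts separately, using about 0.1 g dry apiece. Model salt, cohort and their interaction, with tray random. Then recalculate the whole-tray value using the control's dry-mass shares, to see how much comes from the altered mixture.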